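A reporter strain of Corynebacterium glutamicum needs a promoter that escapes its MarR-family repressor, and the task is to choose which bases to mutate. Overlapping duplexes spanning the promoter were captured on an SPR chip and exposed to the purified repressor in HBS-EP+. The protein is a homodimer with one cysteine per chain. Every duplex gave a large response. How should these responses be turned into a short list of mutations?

An SPR response arises from mass held near the surface. Captured DNA response divided by probe mass is proportional to the number of probes, so one dimer on each gives:

Rmax = DNA response × (dimer mass/probe mass) × 0.78.

The last factor corrects for the different responses of protein and DNA. If a fraction f of probes holds particles of n dimers, then %Rmax = 100 × response/Rmax ≈ 100fn.

Choosing bases requires f, but the instrument reports only the product. HBS-EP+ lacks reductant, and one cysteine per chain can join dimers through disulfides, raising n. Even nonoperator DNA may then respond strongly.

Therefore, control n before designing mutations. Pre-reduce the repressor and repeat the screen unchanged except for fresh 1 mM DTT in running and dilution buffers. Since f = C/(C + KD) at concentration C, dilution alone could lose a weak site. Cover 10, 100 and 1,000 nM, with an unrelated duplex.

If only a few probes remain positive, truncate and align them, then mutate their shared site. The multimer explanation rests on limited evidence, so check for DTT-sensitive larger species by mass photometry.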